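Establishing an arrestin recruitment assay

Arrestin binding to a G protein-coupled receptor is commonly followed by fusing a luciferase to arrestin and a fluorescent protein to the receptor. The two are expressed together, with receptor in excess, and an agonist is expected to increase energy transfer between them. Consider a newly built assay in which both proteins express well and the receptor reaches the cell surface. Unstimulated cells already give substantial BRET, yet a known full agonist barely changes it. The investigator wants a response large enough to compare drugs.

The natural first move is to add more receptor plasmid, since extra acceptor should give every donor a partner. For a constitutively active receptor, this does not help. A fraction of the receptors is active at any moment, so increasing their number increases the arrestin bound at rest. Once that binding nears its limit, even a full agonist appears inert.

The remedy is to reduce receptor expression over about a thousandfold range. Arrestin DNA is held at a low amount that gives reliable light, for example 100 ng per well in a six-well plate. Receptor DNA runs from 1 to 1,000 ng in half-log steps, with empty vector making up the difference. Mixtures containing far less receptor than arrestin are essential, because modest dilutions can leave resting recruitment unchanged.

Every mixture is tested with vehicle, a saturating agonist and an inverse agonist, alongside cells expressing only the donor. With R defined as acceptor emission divided by donor emission, two quantities follow:

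Net basal BRET = R(vehicle) − R(donor only)

ΔBRET = R(ligand) − R(vehicle)

Excess receptor is recognised by a high baseline, a negligible agonist effect and a clearly negative ΔBRET with inverse agonist. Such cells are well suited to characterising inverse agonists. Agonists are compared at the level where positive ΔBRET is largest and reproducible, usually toward the dilute end.

Several controls secure the interpretation. Donor output should remain constant while the baseline declines with receptor dose. Specific association saturates as the acceptor-to-donor expression ratio grows, whereas free acceptor produces a small linear signal. For nucleotide receptors, apyrase tests for released agonist, although it cannot fully exclude local release.

This behaviour is documented for tagged P2Y1 in HEK293T cells, and other systems need their own titration. AT1 responds normally under similar conditions, while P2Y12 shows neither basal nor ADP-induced recruitment. A flat response on a low baseline needs a different explanation.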